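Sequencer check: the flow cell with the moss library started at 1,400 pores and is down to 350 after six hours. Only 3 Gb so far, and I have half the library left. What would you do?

I'd do a nuclease wash and reload. Assuming this is a MinION cell, that drop most likely reflects blocked pores, which are common with plant DNA. Check the pore scan first:

- If many are unavailable, pause, wash with the Flow Cell Wash Kit for an hour, reprime and reload. Expect partial recovery.
- If most are saturated or zero, they are probably lost to bubbles or contaminants, so save the library for a fresh cell.

Keep the library cold and check the pore count after washing, before committing it. If you have enough for two proper loads, split it to allow another wash.

If blocking returns quickly, clean up the remaining genomic DNA to remove polysaccharides and phenolics, and shear it to about 20 kb for the next prep.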